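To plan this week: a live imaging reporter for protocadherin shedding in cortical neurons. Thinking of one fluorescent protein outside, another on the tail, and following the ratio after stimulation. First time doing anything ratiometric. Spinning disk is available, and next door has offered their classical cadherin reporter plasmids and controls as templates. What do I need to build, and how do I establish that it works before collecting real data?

Build your protocadherin with mScarlet-I after the signal peptide and any prodomain, and mEGFP on the tail, using flexible linkers. Shedding should lower red over green at the membrane. An N-terminal tag can disrupt adhesion, so also try an insertion nearer the membrane, but distal to the cleavage site. Borrow the neighbors' backbones and sequence them, but make your own cleavage-resistant control, since classical cadherin mutations may not transfer. Start with short juxtamembrane deletions.

Validate in HEK293 cells first. Confirm surface delivery by live staining, then blot lysate and medium for the stub and released ectodomain. In neurons, express weakly and compare localization with the endogenous protein.

On the spinning disk, use single-color controls for bleed-through, fix exposures, and avoid saturation. Try five minutes of baseline, then 50 µM NMDA briefly, imaging every 30 seconds for 30 minutes. Subtract background, register channels, mask dim pixels and normalize to baseline. Vehicle runs will reveal unequal bleaching.

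Trust the reporter when the ratio drop disappears with both a metalloprotease inhibitor, such as GI254023X for ADAM10, and your resistant mutant. Always inspect each channel separately, because NMDA acidifies neurons and dims GFP, while gamma-secretase releases the tail. Switching to mTurquoise2 helps with the first and DAPT with the second. If intracellular fluorescence swamps the signal, use an extracellular HaloTag with an impermeant dye.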